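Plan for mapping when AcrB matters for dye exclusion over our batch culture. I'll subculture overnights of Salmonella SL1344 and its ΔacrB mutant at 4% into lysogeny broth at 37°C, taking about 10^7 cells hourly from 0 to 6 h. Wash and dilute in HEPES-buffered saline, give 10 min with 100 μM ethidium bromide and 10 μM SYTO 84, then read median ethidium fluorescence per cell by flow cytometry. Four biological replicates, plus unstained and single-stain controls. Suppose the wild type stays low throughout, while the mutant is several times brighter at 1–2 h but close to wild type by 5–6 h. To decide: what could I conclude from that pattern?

The direction in which the gap closes is informative. Ethidium accumulation reflects the balance of entry and export, so if AcrB simply stopped working late in the culture while entry stayed fast, the wild type would brighten. Instead, your mutant dims, which suggests that older cells keep the signal low without needing AcrB.

One possible objection is that LB drives the change, since cells exhaust its preferred amino acids and it is low in magnesium, both of which can affect the envelope. But nutrient depletion is part of how an LB culture leaves exponential growth, and your question concerns that very culture. To create a false strain comparison, the medium would have to put the strains in substantially different growth phases at the same hour. Deleting acrB has little effect on growth in plain LB, so that is unlikely. Another medium might shift the timing without undermining your map.

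Cells also shrink and contain less nucleic acid as growth slows, which could lower ethidium fluorescence per cell. That should affect both strains similarly, so it would not by itself erase a severalfold ratio unless the signals were approaching background, which your unstained and SYTO-only controls let you assess. Late cells still have plenty of binding sites for dye that gets in, so this probably contributes to the dimming without accounting for the whole pattern.

You could conclude that, in your LB batch culture and ten-minute assay, AcrB matters most for ethidium exclusion during exponential growth at 1–2 h, and makes little measurable difference by 5–6 h as cells enter stationary phase. Reduced envelope permeability is the likeliest explanation, although this pair of strains cannot separate it from export by other pumps. AcrB may well remain present and active at the later times, even though the cells depend on it less.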